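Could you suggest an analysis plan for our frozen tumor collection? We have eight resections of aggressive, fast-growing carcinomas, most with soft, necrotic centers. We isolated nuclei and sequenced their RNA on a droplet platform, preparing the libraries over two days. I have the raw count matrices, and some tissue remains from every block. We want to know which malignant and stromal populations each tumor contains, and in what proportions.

Your most consequential choice is the mitochondrial filter. The usual 5% limit assumes that mitochondrial RNA in a nuclear profile means poor preparation. Tissue dying inside the patient can give the same signal, so that limit could remove most of a sample, including much of its malignant population.

1. Measure RNA integrity for each block, aiming for a RIN of at least 7. Save adjacent sections.
2. Correct ambient RNA and remove doublets. Start with floors of 500 UMIs and 300 genes, adjusting to each library.
3. Calculate 100 × mitochondrial UMIs / total UMIs, and discard only nuclei above about 50%. Record what 5%, 10% and 20% would have cost each sample.
4. Run SCTransform with mitochondrial percentage regressed out, then cluster.
5. If a mitochondria-rich cluster persists, label and subcluster it. Examine lineage markers, proliferation markers and inferred copy number. Look here first if a tumor seems short of malignant cells.
6. Establish where the damage happened. Good RIN and adequate counts argue against degradation. Cleaved caspase-3 staining and a sharply bounded mitochondria-rich area in spatial transcriptomics are stronger evidence, because neither requires isolating nuclei.
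7. Keep supported populations and drop low-complexity clusters with no recognizable lineage. Calculate your proportions with and without the mitochondria-rich nuclei.

The 50% ceiling rests on little evidence and has not been optimized, so let these checks decide. A strict limit remains sensible for non-necrotic blocks, or if the signal follows poor preparations.

Finally, inspect the data before integrating, since malignant and even immune cells can differ by patient. Run a library pooling two patients beside a library from one of them, and assign nuclei by genotype. If they group by patient rather than library, skip integration, provided this also holds across preparation days.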